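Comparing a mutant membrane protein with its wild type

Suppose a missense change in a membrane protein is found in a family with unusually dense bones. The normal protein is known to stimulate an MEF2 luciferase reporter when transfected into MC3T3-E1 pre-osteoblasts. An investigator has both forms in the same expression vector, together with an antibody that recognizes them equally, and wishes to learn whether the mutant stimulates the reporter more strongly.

The light in such an assay comes from a chain of events in which effector accumulates, signaling rises and luciferase is made. The chain has finite capacity. A stronger variant reaches the limit first, but the weaker may join it by 24 hours, concealing a difference of about threefold. Although it seems prudent to give an indirectly acting membrane protein a full day, that wait can cost the comparison.

Harvest instead about 9 hours after adding the transfection mix, starting with 100 ng each of effector and reporter per well of a 24-well plate. Where possible, add a 24-hour titration, doubling effector from about 6 ng to the plateau while keeping reporter and total DNA constant. A single modest reduction may remain saturating.

Express each signal as fold induction over the simultaneous neutral control, and divide mutant by wild type within each condition. Trust conditions where both exceed control, both can still rise, and immunoblots show equal abundance.

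Nine hours is not an established optimum. Recheck it for each cell line and reporter, and expect responses requiring differentiation to need longer.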